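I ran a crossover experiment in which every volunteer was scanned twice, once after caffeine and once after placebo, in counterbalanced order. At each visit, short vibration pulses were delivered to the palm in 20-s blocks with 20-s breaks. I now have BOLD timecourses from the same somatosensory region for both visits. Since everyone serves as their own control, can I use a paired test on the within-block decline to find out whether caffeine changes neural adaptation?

Pairing removes stable differences between people, but it leaves any change in response shape between visits. Each pulse evokes a rise followed by an undershoot. The undershoots build up beneath the plateau while barely touching the opening peak. If caffeine makes them shallower, the decline shrinks with no change in adaptation, whether you express it as a difference or a ratio.

1. Scale each visit's data as percent change from −4 to 0 s before the block. Verify that the preceding response has ended by then.
2. Average the transient (4–6 s), sustained (12–20 s) and offset (26–30 s) periods. Confirm these windows on the curve pooled over both conditions. Avoid 8–12 s as your early period, since undershoot may already be present.
3. Obtain paired differences and confidence intervals for all three measures and for sustained minus transient.
4. Account for the offset, which is the step that matters most. Repeat the sustained comparison in volunteers whose offsets are similar across visits. Also fit Δsustained ~ Δtransient + Δoffset, where Δ means caffeine minus placebo. With uncentered predictors, the intercept estimates the sustained change when neither of the others changes.
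5. Simulate an event of height 1 for one second followed by −0.20 for three seconds. Convolve it with a single-gamma filter peaking at 5 s, then with your pulse train. Leave out adaptation, alter only the negative height to approximate each condition's offset, and look for a plateau gap.

Unequal transients suggest that gain may contribute. A higher plateau with a shallower offset could reflect accumulation alone. A plateau difference that remains with comparable transients and offsets favors altered adaptation, although both mechanisms can operate together.

Support for this approach is thin, and the simulation is only qualitative. Adjustment can also erase a real drug effect, and the offset cannot tell you whether caffeine acted on neurons or vessels.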